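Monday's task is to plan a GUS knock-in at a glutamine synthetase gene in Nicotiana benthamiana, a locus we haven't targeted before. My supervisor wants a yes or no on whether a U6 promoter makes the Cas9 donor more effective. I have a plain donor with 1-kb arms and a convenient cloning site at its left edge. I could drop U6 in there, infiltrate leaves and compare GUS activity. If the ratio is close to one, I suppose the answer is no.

That convenient site can't answer the question alone. At NbPGK in infiltrated leaves, left-end U6 gives no measurable benefit, but right-end U6 gives about four times the promoterless signal. A ratio of one on the left would leave the more promising design untried.

So I need three donors: plain, U6 facing forward on the left, and U6 facing in reverse on the right. The difference is established only at NbPGK, so I'll favor the right for my gene while keeping both. Arms, intron-containing GUS, release sites and the Cas9 and guide vector will all match.

Because my locus is new, each donor also gets a no-nuclease partner. Unintegrated donor might produce some GUS, and I want to subtract that.

I'll harvest at two days, pool three leaves per plant, and express the corrected activity relative to the plain donor in three independent experiments. My supervisor will get the placement with the largest nuclease-dependent gain, which I expect to be the right. Both U6 constructs go on Monday's cloning list.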